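A nearly blank blot can persuade a hurried reader that the protein p53 resists oxidation by peroxide. Cells grown with less glucose reveal the oxidation, whereas merely removing glucose during exposure does not. Rich feeding probably equips cells to undo it.

Heart fibroblasts can mislead too. After days at low density they may show no calcium entry in response to a hormone that works on crowded cells, and nobody knows why. In each case, preparation shapes a result attributed to the test.

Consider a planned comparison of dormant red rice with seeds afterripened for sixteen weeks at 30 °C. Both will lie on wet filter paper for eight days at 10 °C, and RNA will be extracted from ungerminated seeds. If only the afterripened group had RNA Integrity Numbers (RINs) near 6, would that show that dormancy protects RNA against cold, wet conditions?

Again, the groups differ before the challenge begins. Cold soaking stands where peroxide and hormone stood, and storage where feeding and crowding did. A deficit that needs no cold could thus be reported as chilling injury.

This much afterripening lowers red rice RIN by roughly two units from the dormant 8–9, without impairing germination. The gap is present after brief warm imbibition as well as prolonged cold, and probably owes something to storage damage. Because storage and dormancy status change together, the result would not demonstrate protection. Sample both groups after eight hours at 30 °C too, extract everything together, and report a gap common to both incubations as an effect of the afterripening treatment.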